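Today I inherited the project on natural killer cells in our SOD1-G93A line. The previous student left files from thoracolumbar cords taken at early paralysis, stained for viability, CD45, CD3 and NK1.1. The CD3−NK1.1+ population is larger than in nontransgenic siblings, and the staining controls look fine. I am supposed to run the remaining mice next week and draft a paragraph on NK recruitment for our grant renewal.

I cannot call these cells NK cells yet, or even lymphocytes. At this stage, microglia and CD45-high F4/80+ cells may be NK1.1-positive themselves. Increased microglial Klrb1c argues for actual expression, so good staining controls cannot identify them. The literature is divided, and I need to check our colony. Next week I will add CX3CR1, F4/80, NKp46 and CD49b, split off the myeloid populations first, and see where the extra NK1.1 sits. I will write "recruitment" only if nonmyeloid CD3−NK1.1+NKp46+CD49b+ numbers rise. Until then, my draft will name the gate and leave lineage open.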